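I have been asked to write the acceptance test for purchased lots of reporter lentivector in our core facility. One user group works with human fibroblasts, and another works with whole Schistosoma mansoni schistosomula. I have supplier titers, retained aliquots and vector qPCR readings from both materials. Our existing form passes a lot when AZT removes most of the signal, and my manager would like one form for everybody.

I can keep that criterion for fibroblasts, but in larvae it could reject good lots. There I should expect about the same provirus signal with or without AZT, even when integration occurs. Substituting nevirapine avoids the need for activation, yet can give the same flat result.

My worm section will therefore compare active, DNase-treated vector against an equal dose kept at 65°C for two hours. I will require near-background early and late cDNA from the heated aliquot at 24–48 hours. I also want clearly higher relative provirus from active vector, using two independent retrotransposon anchor sets and dividing preamplified copies by copies in equally diluted, unamplified DNA.

Intact particles could still be delivering unintegrated DNA, so I need junction sequencing. I will require the vector end and at least 30 uniquely mapped host bases at mapping quality 30, deduplicate, and merge within 250 bases. Direct joins at the long terminal repeat's terminal CA get their own box.

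Since the drug evidence is thin, I will log inhibitor responses in worms for information only.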